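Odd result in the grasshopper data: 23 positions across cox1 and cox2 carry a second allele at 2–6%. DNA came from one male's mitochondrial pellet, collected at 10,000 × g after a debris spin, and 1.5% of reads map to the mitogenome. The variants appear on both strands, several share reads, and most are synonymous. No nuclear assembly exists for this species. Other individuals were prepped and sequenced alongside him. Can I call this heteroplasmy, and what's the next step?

Not yet. My best bet is NUMTs, which are abundant in grasshoppers. With only 1.5% mitochondrial reads, your prep is probably mostly nuclear DNA, much of which can survive a debris spin. Linked, mostly synonymous variants also fit contamination from another individual, while true heteroplasmy this divergent would probably require paternal leakage.

1. Check contamination first, because it is quickest. Phase the minor alleles and compare them with the other individuals. An exact match suggests carryover or index hopping, especially without unique dual indexes. The same minor haplotype in many samples, but dominant in none, suggests a NUMT.

2. Scan the whole mitogenome. Contamination or paternal leakage should produce variants throughout, whereas confinement to cox1 and cox2 favours a NUMT.

3. Inspect variant reads and their mates for nuclear flanks, frameshifts and stops under translation table 5. Synonymous changes do not exclude a NUMT, because many differences accumulate in the functional mitochondrial lineage after insertion.

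4. If it remains unclear, extract any remaining tissue separately, digest linear DNA with exonuclease V, confirm nuclear depletion by qPCR and sequence the region deeply alongside an undigested aliquot. NUMT alleles should fall sharply, while heteroplasmy should persist. With only the original DNA, this still tests for NUMTs but cannot exclude contamination.

If you fractionate again, try ten minutes at 6,000 × g after the debris spin to remove more nuclear material, then pellet the supernatant at 13,000 × g. The best force may differ in grasshoppers, so check both pellets by mitochondrial and nuclear qPCR.

Meanwhile, use the majority consensus and report these as minor variants of unresolved origin.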